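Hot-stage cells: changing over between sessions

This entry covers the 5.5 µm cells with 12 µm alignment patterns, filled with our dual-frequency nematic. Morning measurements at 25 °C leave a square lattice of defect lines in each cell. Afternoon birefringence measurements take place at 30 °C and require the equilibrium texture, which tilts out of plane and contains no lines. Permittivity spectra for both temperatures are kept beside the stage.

1. Let the cell settle at 30 °C and find where the parallel and perpendicular permittivities cross. This crossover rises with temperature, so the morning value will be too low.
2. Start at about three times that frequency and 8 Vrms. Avoid excess, because heating scales roughly as frequency times voltage squared.
3. Keeping the amplitude fixed, lower the frequency to about half the crossover over tens of seconds. Never skip this passage. It provokes the director fluctuations that tear up the lattice. Low frequency alone, even at higher voltage, can align the bulk yet let the lattice grow back afterward.
4. If lines persist, repeat more slowly or with somewhat more voltage, which these relatively thick cells may need.
5. Remain below crossover until alignment is mostly vertical and the lines are gone, then remove the field so the tilted texture can form.
6. View the relaxed cell without polarizers as well, to reveal hidden lines. Reject lattice patches, but tolerate occasional domain boundaries. These settings rest on qualitative microscopy, so confirm them over repeated changeovers.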